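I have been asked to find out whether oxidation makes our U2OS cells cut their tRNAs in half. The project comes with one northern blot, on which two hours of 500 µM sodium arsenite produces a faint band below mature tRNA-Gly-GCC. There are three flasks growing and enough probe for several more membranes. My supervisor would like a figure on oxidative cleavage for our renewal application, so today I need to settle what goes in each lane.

A quick repeat of that blot would credit oxidation with cleavage it may not have caused. Arsenite still produces halves when the antioxidant N-acetylcysteine (NAC) is present. I should build the figure around menadione, whose effect NAC abolishes.

The yield depends on two events. Angiogenin and related RNases must leave their inhibitor, RNH1, and halves then build up further if oxidation inhibits RTCB, a ligase that probably reseals nicked tRNAs. Menadione does both. Arsenite only frees the RNases, which would explain the faint band. Hydrogen peroxide only inhibits RTCB, so switching to it could make oxidation look irrelevant.

My plan has five steps.

1. I will give cells 100 µM menadione for 2 hours and harvest RNA. Including arsenite would add no yield.
2. Parallel dishes will get vehicle, 5 mM NAC, or menadione plus NAC. The induced halves should vanish in the last condition. Because NAC can react directly with menadione, I will confirm rescue with a non-thiol antioxidant.
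3. I will probe northerns for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met.
4. I will reprobe for precursor tRNA-Tyr fragments, which collect when RTCB cannot join the exons.
5. I will express C-terminally His-tagged angiogenin for 48 hours, stress the cells, immunoprecipitate the tag from cytoplasmic lysate, and blot for angiogenin and RNH1. Less RNH1 per recovered angiogenin means release.

This reasoning rests on single doses in one line, and other labs report mixed results, so these controls must work in our stock before I draft the legend. Precursor fragments without halves would suggest that the RNases are still inhibited, while modest halves without fragments would suggest active RTCB.

I also won't claim that arsenite involves no redox chemistry, since NAC cannot test every mechanism, or name angiogenin as the responsible enzyme without a knockdown or knockout.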